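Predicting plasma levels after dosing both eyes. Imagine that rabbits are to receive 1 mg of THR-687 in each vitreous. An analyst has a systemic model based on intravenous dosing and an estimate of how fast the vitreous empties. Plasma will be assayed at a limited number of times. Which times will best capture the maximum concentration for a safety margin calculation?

The most valuable samples lie around half a day to a day after injection, when THR-687 peaks broadly in both rabbits and minipigs. Routing vitreal loss straight into the circulation predicts a peak at about two hours. Samples bunched there would understate the maximum and so flatter the safety margin.

Represent the delay with an intermediate amount B, initially zero. Let the vitreal amount A start at 2 mg, the total for both eyes. Solve dA/dt = −k1·A together with dB/dt = k1·A − k2·B, using k2·B as the systemic input. Simulate this transit model alongside the direct one before choosing times.

Since reported timing depends on the laboratory and the drug, pin yours down in a single-dose pilot. Space samples closely from the first hour to about three vitreal half-lives, and follow the tail to six. Estimate k2 from plasma while keeping the vitreal and systemic rates fixed. Assess the fit by its shape, because both models give the same total area.

Even the improved fit peaks a little too soon, so bracket the pilot's observed maximum in the final schedule and calculate the margin from the concentrations measured there.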